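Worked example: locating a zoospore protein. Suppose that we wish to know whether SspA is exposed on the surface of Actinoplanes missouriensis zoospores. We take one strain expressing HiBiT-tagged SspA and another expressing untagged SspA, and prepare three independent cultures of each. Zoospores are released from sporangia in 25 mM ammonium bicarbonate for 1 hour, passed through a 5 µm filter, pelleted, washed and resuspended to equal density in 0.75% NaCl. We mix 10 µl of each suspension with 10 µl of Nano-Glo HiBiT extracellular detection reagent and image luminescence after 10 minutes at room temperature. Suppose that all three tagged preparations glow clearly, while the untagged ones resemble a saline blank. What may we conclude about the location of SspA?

The useful feature of this reagent is that its LgBiT protein cannot cross an intact cell membrane, so light requires a tag accessible from outside. Your untagged preparations show that neither the zoospores nor the reagent produce appreciable light on their own.

The main alternative is that damaged cells expose an internal pool of tagged SspA. The assay is sensitive, so this deserves thought, but the protein would need to escape or become accessible in sufficient amounts after washing in all three preparations. These are walled cells, handled in mild solutions and read after only ten minutes in a nonlytic reagent. Leakage is therefore a less likely explanation for a clear glow than exposure on intact cells. A strain carrying a tagged cytoplasmic protein would measure that contribution if you wanted a firmer bound.

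You might also wonder about SspA carried over from the sporangium. The filter removes intact sporangia and large fragments, while pelleting and washing greatly dilute soluble protein. Carryover would need to survive both steps, and protein that stays bound to the zoospores through washing is itself surface-associated.

You can reasonably conclude that at least some tagged SspA is exposed on the zoospore surface, with its tagged region accessible to an external protein. Native SspA probably shares that location, provided the tag preserves its normal behaviour. The result does not tell you what fraction is exposed, how it is attached, or whether SspA also occurs elsewhere in the sporangium.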